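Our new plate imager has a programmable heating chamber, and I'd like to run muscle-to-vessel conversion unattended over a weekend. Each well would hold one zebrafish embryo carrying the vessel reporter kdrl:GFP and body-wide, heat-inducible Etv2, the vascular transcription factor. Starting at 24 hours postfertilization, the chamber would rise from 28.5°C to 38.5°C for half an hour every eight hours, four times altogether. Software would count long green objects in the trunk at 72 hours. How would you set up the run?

The objects you want to count appear when Etv2 activates vessel genes in muscle that is still young enough to respond, a capacity that ends at around 30 hours. One shock at 24 hours is sufficient in this line. Four shocks 12 hours apart eliminate the response, leaving no green fibers at 72 hours, along with fainter native vessels and swelling around the heart.

I can't tell you that eight-hour spacing in a chamber does the same. If it does, your program will deliver a weekend of images with no converted fibers in them. Prolonged ETV2 does make early vessel cells in some human cultures, but that is no basis for choosing an embryo schedule. The simplest course is to program one pulse. If you want to keep the cycling, make the first run a comparison.

First, use a probe in a spare well to confirm that the water itself spends 30 minutes at 38.5°C.

Next, distribute one clutch across four plates, assigned to zero, one, two and four cycles. Put siblings without the inducible gene on every plate to reveal what the heating alone does. Start the heated plates at 24 hours, and move each to a 28.5°C incubator when its cycles are finished.

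Image all plates at 36, 48 and 72 hours. Have the software count every green cell outside native vessels, since a filter for long objects would miss converting cells that change shape. Inspect native vessels, blood flow and swelling too.

Finally, compare the plates 48 hours after their last shocks, which means 72, 80 and 96 hours for one, two and four cycles.

Equal response and health would let you use either program. A signal that drops out and reappears means you should image later. If it never returns and the embryos are unwell, go to one pulse or try gentler induction. If it never returns although they look healthy, set the chamber to heat once.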